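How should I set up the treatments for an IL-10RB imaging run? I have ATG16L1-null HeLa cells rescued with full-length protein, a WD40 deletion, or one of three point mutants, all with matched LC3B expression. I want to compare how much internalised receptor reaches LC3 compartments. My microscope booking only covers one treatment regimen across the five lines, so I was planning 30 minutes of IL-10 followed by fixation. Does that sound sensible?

Spend your one regimen on bafilomycin A1 followed by IL-10. With cytokine only, all five lines will probably look almost negative, apparently because the receptor passes through LC3 compartments too quickly to be caught.

People often reject this drug because it stops LC3-associated phagocytosis, which also relies on the WD40 domain. However, sharing a domain requirement does not mean sharing an inhibitor. For IL-10RB, the drug exposes the difference between full-length and deleted protein.

Preincubate every line in complete medium with 75–100 nM for one to two hours. Switch to warm medium containing both the drug and about 50 ng/ml IL-10, and fix at 30 minutes. If you stain LC3 with an antibody, use five minutes in 100% methanol at −20°C.

Score the LC3-positive proportion of receptor vesicles per cell, listing vesicle numbers separately. Then scale each mutant as (mutant − deletion)/(full-length − deletion). These timings are only starting guesses, so check your two controls first if you can. If they fail to separate, do not rank the mutants.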